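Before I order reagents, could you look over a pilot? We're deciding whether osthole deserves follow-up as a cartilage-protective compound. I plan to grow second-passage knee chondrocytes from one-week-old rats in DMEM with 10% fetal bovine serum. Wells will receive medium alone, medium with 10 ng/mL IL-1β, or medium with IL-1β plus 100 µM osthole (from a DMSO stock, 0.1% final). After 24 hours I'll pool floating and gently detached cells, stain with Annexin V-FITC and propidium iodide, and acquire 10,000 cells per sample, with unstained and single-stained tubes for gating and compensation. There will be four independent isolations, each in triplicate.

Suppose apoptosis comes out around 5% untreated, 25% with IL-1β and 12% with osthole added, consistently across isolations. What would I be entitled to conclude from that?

The first thing I notice is that only the osthole wells receive DMSO, so strictly the comparison tests drug plus solvent. DMSO can scavenge radicals and dampen inflammatory signalling, but to explain this result it would have to remove 13 of the 20 percentage points that IL-1β added, about two thirds. At 0.1% it is usually close to inert for chondrocyte survival, so I find that unlikely, and any slight toxicity would work against the apparent protection. I would still put 0.1% DMSO in both comparison groups, since it costs nothing.

Next I wonder whether the assay could be undercounting death. Osthole is a fluorescent coumarin, but it absorbs in the ultraviolet and should contribute little under 488 nm excitation. Pooling the floating cells closes the main route by which dead cells go missing. Still, 100 µM is a high concentration, and it could slow growth or shift cells into the propidium-positive or debris populations. To mimic protection, that would have to conceal about half the apoptotic cells. A shift that large should be evident in the quadrants and scatter plots, so I would report the double-negative live fraction alongside early and late apoptosis. Nothing given suggests such a shift is occurring.

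So I would take the result at face value. With that pattern across four isolations, and the live fraction rising correspondingly, you could conclude that 100 µM osthole treatment roughly halves apoptosis in IL-1β-exposed neonatal rat chondrocytes at 24 hours, and that it deserves follow-up. It would not yet establish a mechanism, preservation of cartilage matrix or benefit at concentrations achievable in a joint. I would order the reagents and run the pilot with matched solvent, then follow a positive result with a dose series, osthole-only wells and measurements of matrix loss.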